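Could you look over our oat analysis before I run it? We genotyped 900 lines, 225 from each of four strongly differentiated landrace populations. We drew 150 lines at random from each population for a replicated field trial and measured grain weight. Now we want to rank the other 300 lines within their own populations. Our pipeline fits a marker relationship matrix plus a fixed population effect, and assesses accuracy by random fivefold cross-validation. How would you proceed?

Every line you want to rank has 150 phenotyped members of its own population in training. That makes your pipeline appropriate.

Fixed structure effects become a concern when predicting a population with no training records. There, a population factor throws away between-population information that the new population needs, and fixed principal component slopes can extrapolate badly. Random cross-validation misses this because it keeps all populations in training. Your real predictions also keep all four in training, so random folds mimic the task, and the population effect should make very little difference to accuracy within populations.

Go ahead as follows.

1. Adjust grain weights for blocks and other design effects, obtaining one value per line and retaining genetic differences among populations.
2. Apply your normal marker quality filters and calculate the genomic relationship matrix G for all 900 lines.
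3. Fit y = μ + population + u + e to the 600 measured lines, with Var(u) = Gσ². Estimate the variance components by restricted maximum likelihood.
4. Run your random fivefold cross-validation, spreading each population evenly over the folds. Correlate held-out predictions with adjusted grain weights separately for each population. A pooled correlation would give credit for predicting population means, which does not help you choose within one.
5. Using the fit to all 600 records, predict u for the remaining lines and rank the 75 candidates in each population. They share the same population effect, so adding it back leaves their order unchanged.
6. Report each list with its cross-validated correlation.

Evidence on structure corrections varies among datasets. You can check yours cheaply by rerunning the same folds without the population term, though I would expect a near tie and no reason to alter the pipeline.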